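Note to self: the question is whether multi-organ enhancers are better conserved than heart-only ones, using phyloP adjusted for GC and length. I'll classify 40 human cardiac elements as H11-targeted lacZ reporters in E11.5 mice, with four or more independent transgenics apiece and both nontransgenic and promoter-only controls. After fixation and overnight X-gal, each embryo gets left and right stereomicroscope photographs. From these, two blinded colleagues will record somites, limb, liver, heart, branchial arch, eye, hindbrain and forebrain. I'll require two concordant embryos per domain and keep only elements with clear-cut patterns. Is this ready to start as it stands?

If the multi-organ elements came out better conserved, the obvious impostors would be integration effects, background staining and sequence composition. Targeting H11 and requiring concordant embryos deal with the first, the two controls with the second, and the GC and length adjustment with the third. Blinding keeps expectations out of the scores. Stronger enhancers might cross the detection threshold in more tissues, which limits the interpretation, but their extra domains would still be real activity.

If the groups came out alike, the cause could be modest numbers, since forty elements will shrink after filtering. It could also be that the heart-only group contains multi-organ enhancers. A multi-organ call needs just one visible extra domain, whereas a heart-only call claims absence everywhere else. At E11.5, the lung buds, gut, pancreatic buds and urogenital ridges lie behind body wall, limbs and liver in an embryo made fairly opaque by fixation. Two lateral photographs can miss staining there, and foregut signal behind a blue heart could be read as cardiac. The score sheet also omits visible sites such as midbrain and neural tube.

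None of the safeguards catches this. Both scorers see the same surfaces, replicate embryos hide the same organs, and an element with a blue heart and concealed gut activity would pass as especially clear-cut. How often that happens is unknown, but shared cardiac and foregut activity is plausible given their common use of GATA factors. Even a few misplaced elements could blur a comparison this small.

Make one addition before starting: require a full anatomical survey before calling any element heart-only. After photography, post-fix and serially section two heart-positive embryos per candidate, alongside controls, and have the blinded scorers record staining in any tissue. Move an element to the multi-organ group if both embryos share an extracardiac domain absent from controls, and otherwise retain it as heart-only at E11.5. Elements already visibly multi-organ need no sectioning, and no extra mice are required.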